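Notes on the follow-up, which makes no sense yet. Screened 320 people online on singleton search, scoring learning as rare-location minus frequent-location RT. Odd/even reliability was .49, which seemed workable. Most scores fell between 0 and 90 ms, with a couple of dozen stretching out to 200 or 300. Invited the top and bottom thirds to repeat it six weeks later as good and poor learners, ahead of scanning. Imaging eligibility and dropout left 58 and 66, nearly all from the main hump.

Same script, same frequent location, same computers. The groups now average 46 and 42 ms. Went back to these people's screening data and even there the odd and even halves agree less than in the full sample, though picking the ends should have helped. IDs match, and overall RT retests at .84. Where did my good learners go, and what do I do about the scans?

My good learners were probably mostly lucky. The .49 likely rested on the couple of dozen extreme scorers, and almost none of them came back. Within the hump I was sorting on noise, so both groups regressed to the same mean. That also explains the weaker odd/even agreement despite picking the ends. Overall RT retesting at .84 argues against a technical fault.

To check, I'll plot odd against even screening scores for all 320, then recompute reliability with ranks and without bivariate outliers (squared robust distance above 13.8, using the minimum covariance determinant). A collapse towards zero would confirm it. Extreme scores may be genuine, so I'll report reliability with and without them. I'll also inspect the tail for slow responding, errors and lapses, and rescore with log RTs, since 300 ms may reflect slowness or huge capture more than learning. People who are captured more have more to suppress, so I'll plot learning against capture (rare-location minus distractor-absent RT), using separate rare-location trials for each to avoid shared noise. If the hump does prove reliable, then the differences were specific to that day, or reusing the location let everyone reach the same level.

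The good versus poor scans go on hold either way, since the groups now differ by only 4 ms. Both still show about 44 ms of learning, so the best use of the slots is a pooled, within-person study of frequent versus rare locations.

If individual differences are essential, I'll first pilot more trials over two or three sessions, looking for retest reliability near .7 without the tail, which may be out of reach. Before scanning, I'll confirm any grouping in an independent session and check that it survives adjustment for capture, ideally in a hierarchical model of all three conditions. Otherwise I could just be comparing more and less distractible people.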